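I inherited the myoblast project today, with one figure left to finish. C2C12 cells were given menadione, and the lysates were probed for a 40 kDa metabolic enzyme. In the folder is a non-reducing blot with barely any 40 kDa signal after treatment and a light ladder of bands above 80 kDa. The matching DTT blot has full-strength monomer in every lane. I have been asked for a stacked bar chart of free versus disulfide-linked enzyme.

My first impulse is to label everything missing from 40 kDa as linked. But that assumes the antibody sees oxidized monomer normally. Most of the enzyme could be sitting there undetected, and DTT would bring it back just the same. That light ladder makes me suspicious.

I need to reduce after the sizes have been sorted, which means a diagonal gel. I'll give fresh cells 100 mM N-ethylmaleimide for five minutes, lyse them, and run non-reducing lanes with markers mixed in. I'll cut out the lanes, try 500 mM DTT at 65 °C for 15 minutes, and titrate until the signal stops improving. Each strip then goes across a second gel under reducing buffer for running and blotting.

At 40 kDa, the diagonal spot gives me D, and the spots descended from bigger species sum to C. Using unsaturated exposures, I'll plot C/(C + D) as linked and the remainder as monomer. Peroxiredoxin 1 dimers should leave the diagonal if reduction worked. I'll label the bars approximate, since big complexes may barely enter the gel.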